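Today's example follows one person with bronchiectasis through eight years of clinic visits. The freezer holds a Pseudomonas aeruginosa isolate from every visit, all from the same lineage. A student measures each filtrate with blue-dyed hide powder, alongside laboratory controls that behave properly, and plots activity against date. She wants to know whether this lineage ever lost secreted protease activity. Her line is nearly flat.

That flat line could conceal a loss. In certain lineages, hide digestion persists after LasR stops working, however well the laboratory controls perform. She should retest density-matched filtrates for casein clearing on milk agar and for elastin digestion with Elastin-Congo Red, calibrating against diluted wild-type filtrate. Any isolate that falls with the deficient controls on both counts as reduced, and its hide value cannot reverse that verdict. We know little about which lineages behave this way, so she should plot all three substrates against date and see.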